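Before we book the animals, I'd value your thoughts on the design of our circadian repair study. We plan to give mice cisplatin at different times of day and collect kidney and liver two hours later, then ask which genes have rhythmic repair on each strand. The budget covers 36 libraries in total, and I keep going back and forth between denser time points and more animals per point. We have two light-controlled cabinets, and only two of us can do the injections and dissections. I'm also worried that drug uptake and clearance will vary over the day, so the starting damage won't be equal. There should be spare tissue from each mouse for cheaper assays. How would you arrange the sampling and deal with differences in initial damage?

I'd use six times, four hours apart, with three mice each and both tissues, giving 36 libraries. Denser sampling adds little for 24-hour rhythms.

1. Entrain same-sex, age-matched mice in opposite light cycles for three weeks. Injections at 08:00, 12:00 and 16:00 then cover all six phases. Use dim red light for dark-phase handling.
2. Run one complete replicate on each of three days, staggering weight-based injections by 20 minutes. Balance library batches across times.
3. Measure platinum in each tissue's purified DNA by ICP-MS, or adducts by slot blot. This approximates starting damage, since adducts are still forming at two hours.
4. Fit cosinor models per gene and strand, with and without damage adjustment. Add spike-ins proportional to tissue input, because depth normalisation hides global rhythms.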